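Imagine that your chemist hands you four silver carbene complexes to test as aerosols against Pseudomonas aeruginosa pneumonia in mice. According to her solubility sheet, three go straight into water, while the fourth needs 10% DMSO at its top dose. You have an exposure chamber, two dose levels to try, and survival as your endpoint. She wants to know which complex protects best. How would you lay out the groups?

Most of you will put all four in DMSO so that the solvent subtracts out. But subtraction works only if the solvent does the same thing at every dose of every drug. With soluble silver complexes, DMSO seems to cost you most or all of the protection at the high dose, so more drug can look worse. You could throw away your best treatment.

So leave those three in water, and use DMSO for the fourth. Run two infected shams at the same time, one per vehicle. Then build a bridge by also giving the soluble complexes in DMSO, at both doses if you can and at the high dose if mice are short.

Score each arm as its survival minus its own sham's survival. Dose by dose, subtract the water score from the DMSO score and put a confidence interval around it. If the vehicles disagree, you may rank the three in water, but comparing them with the fourth compares formulations.

The evidence here is slim, which is why you measure the interaction yourselves. Matching shams cannot rule it out.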